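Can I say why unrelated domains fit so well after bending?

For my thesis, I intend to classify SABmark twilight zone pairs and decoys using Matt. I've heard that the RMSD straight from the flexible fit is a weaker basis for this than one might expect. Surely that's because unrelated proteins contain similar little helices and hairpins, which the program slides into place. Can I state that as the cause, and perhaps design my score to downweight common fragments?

Offer it only as a possibility. You can say firmly that bending shrinks decoy RMSD substantially on these domains, and that bent RMSD classifies worse than rigid RMSD. The cause remains unsettled. Matt selects snugly fitting fragments, which might give almost any pair a low bent value, so downweighting common ones could miss the problem entirely.

The remedy works without settling this. Retain Matt's N residue pairs, drop its fragment moves, and superpose the unbent Cα coordinates in one piece. Base your thesis classifier on that RMSD together with N.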